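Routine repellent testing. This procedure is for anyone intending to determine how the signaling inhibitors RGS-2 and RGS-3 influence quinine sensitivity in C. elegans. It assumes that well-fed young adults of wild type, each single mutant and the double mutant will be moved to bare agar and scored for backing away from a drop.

1. Test every strain at 10, 30, 45 and 60 minutes off food, because one shared wait catches them at different stages.
2. Use both 1 and 10 mM. Single mutants avoid 10 mM poorly at 10 minutes, but by 30 avoid it normally and overreact to 1 mM.
3. Score reversal within four seconds in at least 40 fresh worms per condition over three days, with buffer controls for background.
4. Compare whole curves before claiming suppression, since the double needs about 45 to 60 minutes to catch up.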